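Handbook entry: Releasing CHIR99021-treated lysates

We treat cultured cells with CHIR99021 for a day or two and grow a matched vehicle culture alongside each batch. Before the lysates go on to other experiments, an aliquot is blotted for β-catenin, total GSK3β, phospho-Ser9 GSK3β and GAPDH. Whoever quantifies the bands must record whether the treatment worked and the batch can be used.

1. Do not require total GSK3β to match vehicle, and state on the batch sheet that a decrease is acceptable. Although CHIR99021 inhibits the kinase by competing with ATP, it can also lower the amount of the protein, as it does in SH-SY5Y cells at 10 µM for 24 hours. Demanding equal bands can discard properly treated material.

2. Assess loading with GAPDH or a total-protein stain. GSK3β cannot serve, because it may respond to treatment.

3. Calculate separate fold changes for β-catenin, total GSK3β and phospho-Ser9, so that one change cannot hide another. Fold change = (treated band/treated loading control) ÷ (vehicle band/vehicle loading control).

4. Release the batch if β-catenin rises and loading is comparable. Active GSK3 marks β-catenin for destruction, so inhibition lets it accumulate. If every band fades together, investigate loading, transfer or degradation.

5. Log phospho-Ser9, but leave it out of the decision, because the drug acts without it. Always show a phospho/total ratio with both components. Losing total protein raises that ratio even when phosphorylated protein has not increased.

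6. Take numerical limits from several independent pilot batches at your dose and duration, ideally confirmed by AXIN2 induction or a Wnt reporter. There is no universal β-catenin cutoff, so place yours beyond the variation among vehicle replicates.

7. Count lower GSK3β as supporting evidence if your pilots show it reproducibly, and never require it without that validation. Its typical size and mechanism are not established, it may reverse over time, and it cannot be assumed for brief exposures or other inhibitors.

8. Test the finished rule before adopting it. To be useful, it must pass the confirmed batches and fail comparisons of one vehicle sample with another.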